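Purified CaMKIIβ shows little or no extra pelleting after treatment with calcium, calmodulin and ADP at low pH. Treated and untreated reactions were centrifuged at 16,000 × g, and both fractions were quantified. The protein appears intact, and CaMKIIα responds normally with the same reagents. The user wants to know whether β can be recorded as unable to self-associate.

Repeat the assay with a 30 min spin at 100,000 × g and 4 °C, using stock first cleared at that force for 45 min. The lower force leaves most β clusters suspended, probably because they are smaller or less dense, so a working α control cannot validate a negative β result. Calculate the pelleted share of total kinase in induced and non-induced tubes, and look for an increase over that background. If the non-induced protein mostly sediments, recheck the stock and shorten the run.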